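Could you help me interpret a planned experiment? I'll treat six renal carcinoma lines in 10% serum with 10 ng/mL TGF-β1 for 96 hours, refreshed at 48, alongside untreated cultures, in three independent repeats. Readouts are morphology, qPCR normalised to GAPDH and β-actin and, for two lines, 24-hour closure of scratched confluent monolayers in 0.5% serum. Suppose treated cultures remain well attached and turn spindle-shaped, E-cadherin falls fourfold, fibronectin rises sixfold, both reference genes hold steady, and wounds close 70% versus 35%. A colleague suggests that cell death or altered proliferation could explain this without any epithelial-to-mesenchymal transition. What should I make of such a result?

I'll start by asking what cell death would have to do to produce this. TGF-β1 can trigger apoptosis in some epithelial cells, and selective loss could enrich a mesenchymal subpopulation that was already there. But a sixfold rise in fibronectin by selection alone would require losing at least five-sixths of the population relative to those cells. I would expect obvious detachment and debris, whereas these cultures stay well attached. Dying cells also tend to round up, and general RNA decay would not send two transcripts in opposite directions against steady references.

Could proliferation close the wounds? TGF-β1 usually slows epithelial growth or leaves it unchanged, which would work against faster closure. Confluent cells in 0.5% serum should also divide little in 24 hours, so I can't see extra division plausibly doubling the area covered. Slower growth could leave the treated cultures sparser at 96 hours, and density does influence shape and E-cadherin. However, I would expect that to be a modest contribution, and it would not explain faster closure from confluent monolayers.

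I would therefore read this as a TGF-β1-induced, EMT-like change, with increased migration in the two lines tested. Your colleague's alternatives are unlikely to account for the combined findings. I would report each line separately, since renal carcinoma lines differ in how mesenchymal they are at baseline. E-cadherin and fibronectin staining would show whether the shift is complete or partial in individual cells, but the basic interpretation stands without it.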